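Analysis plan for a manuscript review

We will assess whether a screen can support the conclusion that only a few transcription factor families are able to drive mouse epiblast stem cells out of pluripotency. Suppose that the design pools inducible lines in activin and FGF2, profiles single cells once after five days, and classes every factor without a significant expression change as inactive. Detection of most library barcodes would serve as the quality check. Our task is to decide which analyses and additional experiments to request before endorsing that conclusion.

The conclusion depends on the negative calls, so we will examine those first. In mouse embryonic stem cells in serum and LIF, many potent factors alter expression within a day, and some are nearly absent from the pool by day 3 or 5. Late harvests give fewer hits even though most barcodes remain detectable. Whether epiblast cells suffer the same loss needs checking in the authors' conditions.

We will request each factor's cell count beside its distance from controls, paying particular attention to known strong drivers. Factors with too few cells must be reclassified as undetermined.

We will also ask for two or three strong lines and one weak line to be cultured with and without inducer, with live counts and pluripotency and lineage markers taken at 24 and 72 hours. Should markers change at the first point and strong lines trail at the second, we will require a 24-hour screen, with individual retests of hits that later vanish. Otherwise, the five-day harvest can stand.

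We will recommend major revision, making the claim about factor families contingent on these checks.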